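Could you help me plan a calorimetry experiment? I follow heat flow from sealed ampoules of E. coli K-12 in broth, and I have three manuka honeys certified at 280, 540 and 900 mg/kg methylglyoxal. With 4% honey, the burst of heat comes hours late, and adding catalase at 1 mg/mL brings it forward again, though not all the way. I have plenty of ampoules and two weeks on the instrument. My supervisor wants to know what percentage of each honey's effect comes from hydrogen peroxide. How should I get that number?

Add ampoules containing methylglyoxal (MGO) without real honey, both with and without catalase. Catalase can weaken inhibition by MGO alone, so crediting all your recovered hours to the honey's peroxide may overstate its share. Catalase blanks and peroxide spikes cannot reveal this. The mechanism is unproven and there is no established correction factor, so measure the effect in your ampoules.

1. Make artificial honey from sugars, with MGO at 280, 540 and 900 mg/kg.

2. Dilute real and artificial honeys identically across 1–32% w/v, each with and without catalase. Inoculate at about 1,000 cells/mL, replicate, and add doses where delays are measurable. Include untreated, catalase-only and sugar-only ampoules.

3. Use the least catalase that clears a peroxide spike in honey. Also test an equal mass of albumin, since rescue by albumin suggests protein binding.

4. Record for 24 hours. Sub-inhibitory manuka mainly lengthens lag, so total heat may hide the effect, and short runs make late growth look absent. Find when each baseline-corrected trace reaches 10% of the untreated maximum, checking that this tracks growth on your instrument. Report traces that never cross as over 24 hours and exclude them from subtraction.

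5. Obtain each delay, D, by subtracting the crossing time of broth with the same catalase treatment. At each dose, calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase).

6. Report the peroxide share as roughly (P − R)/D(honey) to P/D(honey). If R is negligible, plain subtraction suffices. If P does not exceed R beyond replicate error, you have not shown a peroxide contribution.

This range is unvalidated. It assumes that delays add and that MGO acts similarly in real and artificial honey, so check it against measured peroxide production in the diluted honeys. Call the remainder non-peroxide activity, since it may include more than MGO.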